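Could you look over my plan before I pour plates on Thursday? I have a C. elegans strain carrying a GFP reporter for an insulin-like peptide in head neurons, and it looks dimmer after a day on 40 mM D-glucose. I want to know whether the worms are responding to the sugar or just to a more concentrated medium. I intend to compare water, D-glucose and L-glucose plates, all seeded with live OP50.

Add 40 mM sorbitol plates on Thursday. L-glucose tests whether glucose must be metabolized, but it shares D-glucose's chemical reactivity and can dim a neuronal insulin reporter itself. If both sugars lowered your signal, your three conditions could not tell you why.

Spread 400 µL of 1 M stock, or water, on each 10 mL plate, and dry for a day before seeding. Expose L4 larvae to all four conditions in parallel for 24 hours.

Calculate three differences in mean fluorescence, with confidence intervals. Assuming the effects add, sorbitol minus water estimates the osmotic part, L-glucose minus sorbitol estimates the nonosmotic part common to both glucoses, and D-glucose minus L-glucose estimates the part specific to D-glucose.

Similar dimming with all three solutes points to osmolarity. If sorbitol stays near water and each glucose falls clearly below sorbitol, favor an effect of glucose that needs no metabolism. Dimming with D-glucose alone suggests metabolism or stereospecific recognition.

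Live bacteria can consume both D-glucose and sorbitol, so repeat all four conditions on killed OP50.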